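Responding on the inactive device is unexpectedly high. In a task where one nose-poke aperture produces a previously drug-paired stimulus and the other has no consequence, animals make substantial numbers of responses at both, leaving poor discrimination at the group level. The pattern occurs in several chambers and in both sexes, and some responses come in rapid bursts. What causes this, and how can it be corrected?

The likeliest cause is a modest cue effect against high spontaneous poking, with repeated beam breaks inflating the counts.

Check the timestamps first. Intervals below about 0.2 seconds suggest sniffing or beam flicker, so rescore both apertures as bouts separated by at least one second, and report both analyses. Poke each by hand to confirm that only the correct input registers.

With ethanol cues, discrimination may appear only in later sessions and only in sign-trackers. This may not hold across labs or drugs, so check over about four daily tests. Future cohorts can have one habituation session with both apertures inactive, but still need repeated tests, since masking by novelty is unproven. If inactive pokes cluster just after cues, suspect spillover, and make the apertures farther apart and more distinctive.

Should discrimination remain poor, verify that the stimulus elicits conditioned responding, add pairings if needed, and compare against unpaired controls.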